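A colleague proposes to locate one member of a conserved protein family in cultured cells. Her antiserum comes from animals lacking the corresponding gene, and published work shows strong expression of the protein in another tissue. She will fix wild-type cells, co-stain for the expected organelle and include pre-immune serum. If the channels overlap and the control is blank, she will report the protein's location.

Both controls could pass with the serum bound to a paralog. Knockout-raised serum can recognize a relative that the host expresses, as GGA3 serum does with GGA1 on immunoblots. Her family and fixed cells need their own test. She should blot her exact cells beside the expressing tissue for every family member, with purified standards, because a scarce target might contribute almost no staining. She should then stain matched target-null cells identically, confirming unchanged paralog levels by blot. Approve the localization only if the signal disappears there.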